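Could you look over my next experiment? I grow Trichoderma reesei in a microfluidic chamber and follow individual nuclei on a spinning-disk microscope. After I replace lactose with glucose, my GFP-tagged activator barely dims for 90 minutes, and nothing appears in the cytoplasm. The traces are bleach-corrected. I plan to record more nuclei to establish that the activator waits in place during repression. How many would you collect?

More nuclei will not settle this. Protease-resistant GFP can go on shining after the activator is destroyed, and in this fungus it seems to leave nuclei poorly. Waiting and destruction could give you identical traces.

Spend the effort on a time-matched anti-GFP Western blot. Your chamber holds little biomass, so reproduce the switch in a flask. At 0, 30, 60 and 90 minutes, image a sample to confirm the same behavior and freeze another immediately. Prepare cold extracts with protease inhibitors and load roughly 20 µg each, retaining everything from the fusion to free GFP at 27 kDa. Include untagged cells, a little GFP-only extract, and a stable fusion to reveal handling damage.

From unsaturated exposures, plot the full-length band relative to loading, and also as a share of all GFP-specific signal. A steady band with a high share supports your reading. If the share shrinks, trust the band over the traces. Breakdown within nuclei would still be an inference, so blot nuclear fractions before stating how much activator remains there.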